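Benzyl viologen, a common polyamine uptake inhibitor, does not detectably reduce fluorescent polyamine uptake in MCF10A breast epithelial cells overexpressing the transporter ATP13A4. Yet it lowers native uptake in MCF7 breast cancer cells. Using it as your blocking control in these overexpressers would suggest that ATP13A4 contributes almost nothing, even though the active transporter raises uptake tenfold or more.

In these overexpressers, use the spermidine analog methylglyoxal bis(guanylhydrazone), or MGBG. Pretreat with 10 µM MGBG for 30 minutes, then give 1 µM BODIPY-labeled polyamine for 2 hours and measure fluorescence. MGBG reduces uptake of labeled putrescine, spermidine and spermine, but do not assume a complete block. Include parental cells and cells overexpressing the inactive D486N mutant, each with and without blocker, and use the gap between wild type and mutant to assign uptake to ATP13A4. MGBG also inhibits polyamine synthesis, and overexpressers are more sensitive to its toxicity over 24 hours, so keep exposures short and monitor viability.

One untested explanation for the difference is that benzyl viologen blocks a cell-type-specific step upstream of ATP13A4. It could instead block a different transporter in MCF7 cells. MGBG is the choice for MCF10A overexpressers either way.

For another cell line or transporter, compare vehicle, MGBG and benzyl viologen (1 mM, 90-minute pretreatment) in wild-type and inactive-mutant overexpressers. To judge either drug, you need a clear uptake gap with vehicle. Include MCF7 cells to confirm that both stocks work. If benzyl viologen clearly narrows the gap without harming cells, keep it. If only MGBG does, use MGBG. If neither does, rely on the mutant comparison, since both drugs may have failed. This check shows which blocker works, but not why one fails.

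The failure is established for human ATP13A4 overexpressed in MCF10A cells, with BODIPY-labeled polyamines and the benzyl viologen dose and timing above. Do not assume that either drug's effect carries over to other systems. Neither detectably reduces the low uptake of parental MCF10A cells.

Benzyl viologen remains suitable for briefly lowering total uptake in unmodified MCF7 cells, although prolonged exposure harms them and the drop does not identify the transporter responsible. Keep it there and wherever your own controls already show that it works without harming cells. To reduce ATP13A4-driven uptake in MCF10A overexpressers, use MGBG.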